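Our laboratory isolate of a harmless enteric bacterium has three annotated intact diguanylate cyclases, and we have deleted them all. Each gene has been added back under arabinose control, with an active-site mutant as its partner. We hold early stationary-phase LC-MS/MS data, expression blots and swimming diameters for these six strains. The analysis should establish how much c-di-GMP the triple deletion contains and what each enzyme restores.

The existing strains leave the triple deletion's level undetermined. Even if all three mutants read below detection, their proteins could be suppressing a pool close to that of wild type. Blots cannot rule this out.

We will therefore rerun the experiment with two additions, the triple deletion and wild type each carrying empty vector. Arabinose, antibiotic and harvest phase will be matched.

The empty-vector triple deletion defines the baseline, B. For both c-di-GMP and swimming, we will report active − B as restoration, mutant − B as the inactive protein's effect, and active − mutant as catalytic dependence. Findings on suppression differ among labs, so the second contrast is our own test of it. Undetected samples will be assigned an upper bound.

If c-di-GMP persists, we will examine cyclase pseudogenes for catalytic domains surviving past premature stops, test candidates by expression, and confirm their contribution by deletion. If B is undetectable, we will state the limit and conditions. Either outcome will be checked with a riboswitch reporter in other media and growth phases.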